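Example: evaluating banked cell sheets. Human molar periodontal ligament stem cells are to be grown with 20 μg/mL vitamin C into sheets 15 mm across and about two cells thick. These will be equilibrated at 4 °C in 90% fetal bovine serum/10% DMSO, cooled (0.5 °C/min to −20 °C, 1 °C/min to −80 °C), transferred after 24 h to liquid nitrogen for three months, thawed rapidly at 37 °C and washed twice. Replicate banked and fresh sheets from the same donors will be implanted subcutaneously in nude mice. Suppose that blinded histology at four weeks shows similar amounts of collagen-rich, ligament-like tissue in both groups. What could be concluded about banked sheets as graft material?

Let's start with what freezing could do to these sheets. Ice, uneven DMSO penetration or solvent toxicity could leave us implanting fewer living cells than in the fresh group. But two cell layers are only a few tens of micrometres thick, and DMSO crosses that distance in roughly seconds to minutes, even in the cold. The 15 mm width hardly matters, because it enters through the faces. Cold equilibration, slow cooling, rapid thawing and washing all limit the remaining injury. We should expect some cell loss, but to matter for grafting it would have to reduce what the graft produces, and that is the very thing we have supposed to be similar. We couldn't claim equal viability, but we don't need to.

Next, could we be looking at leftover matrix or mouse scar, which would appear even if the cells had died? Both can contribute collagen, so a thin fibrous capsule alone would tell us little. To explain the whole result, though, dead sheets would have to yield as much organised, ligament-like tissue as living ones. Since this protocol should preserve a substantial living population, that is the less likely reading. A human-specific stain on the same sections would show how much is donor-derived, if we wanted to make that further claim.

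So we can conclude that sheets banked for three months by this protocol retain an ability to form collagen-rich, ligament-like tissue comparable to that of fresh sheets from the same donors, as judged at four weeks in this model. That supports banking as a practical way to supply graft material, and justifies moving to a periodontal defect model. A subcutaneous site doesn't test attachment to root and bone or function under load, so those remain the next questions for fresh and banked sheets alike.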